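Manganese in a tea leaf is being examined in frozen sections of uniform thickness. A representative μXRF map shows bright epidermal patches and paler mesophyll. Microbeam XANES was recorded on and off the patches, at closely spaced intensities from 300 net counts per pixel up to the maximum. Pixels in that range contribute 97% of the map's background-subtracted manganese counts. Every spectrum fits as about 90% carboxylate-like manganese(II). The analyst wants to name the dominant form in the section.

Each pixel's net fluorescence is approximately proportional to the manganese it contains. A group of pixels therefore holds the same share of the metal as it does of the counts.

Let w be the share within the intensity range covered by spectra, f the fraction of a species there, and f_rest its fraction elsewhere. Adding the two contributions gives

f_section = w × f + (1 − w) × f_rest.

Trouble arises when usable spectra come only from enriched tissue while much of the metal lies in weaker pixels. The unknown second term can then dominate, however well the points agree, and a bulk spectrum is needed to settle the matter.

Here, however, w is 0.97. Setting f_rest to zero gives 0.97 × 0.90, or about 0.87. Setting it to one adds only 0.03, giving about 0.90. Nothing in the unsampled pixels could change which form dominates.

The customary reading of the agreement on and off the patches is sound. The analyst should report mainly carboxylate-like manganese(II) in the section, with the usual fitting uncertainty.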